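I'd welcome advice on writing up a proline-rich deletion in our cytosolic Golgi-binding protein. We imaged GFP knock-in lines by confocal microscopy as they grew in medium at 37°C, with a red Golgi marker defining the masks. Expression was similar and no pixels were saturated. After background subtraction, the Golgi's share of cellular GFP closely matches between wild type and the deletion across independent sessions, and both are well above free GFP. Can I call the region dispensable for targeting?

Yes, you can. A normal-looking mutant of this kind is doubtful when the cells have been fixed and permeabilized, because processing can wash away cytosolic protein or dislodge the bound pool. Those effects differ among proteins and labs, and are checked by comparing live with processed cells. Your cells were growing in medium during imaging, so both pools were present and counted. Go ahead with the data you have.

Plot each cell's Golgi percentage, marking the mean for each session. Report the difference between deletion and wild type with a confidence interval, using sessions as the replicates, so readers can see how large a defect you can exclude. Include free GFP to show the contribution of cytosol overlapping the mask, and display representative images with identical settings.

Then write that the proline-rich region is dispensable for steady-state Golgi targeting in this cell line under these conditions. Whether it contributes to the protein's function is a separate question, which your localization claim does not need to settle.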